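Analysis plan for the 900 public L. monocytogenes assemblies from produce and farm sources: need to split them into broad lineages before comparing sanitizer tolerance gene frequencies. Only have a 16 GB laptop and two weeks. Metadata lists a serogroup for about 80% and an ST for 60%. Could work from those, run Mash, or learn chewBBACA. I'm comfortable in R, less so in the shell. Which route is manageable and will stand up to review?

I'll use Mash to assign lineages and cross-check with STs called from the assemblies. The four lineages are well separated, so this is easy to defend and runs comfortably in 16 GB. Metadata alone is incomplete, and serogroups can misplace lineage III and IV isolates. chewBBACA is only worth learning if I need outbreak-level clusters.

- On days 1 to 3, I'll install mash, mlst, seqkit and AMRFinderPlus through Bioconda (under WSL if on Windows). I'll keep assemblies of about 2.7 to 3.3 Mb with fewer than 200 contigs, remove duplicate BioSamples, and trial everything on 20 genomes.
- On days 4 and 5, I'll add several published references per lineage, including F2365 for I, EGD-e for II and HCC23 for III. The core commands are `mash sketch -k 21 -s 10000 -o all *.fna` and `mash dist all.msh all.msh > dist.tsv`. In R, I'll use average-linkage hclust and label clusters by their references. Anything intermediate, or beyond about 0.05 from every reference, gets a species and contamination check.
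- On days 6 to 8, I'll run mlst, look up clonal complex and lineage in the Pasteur profiles, and report agreement with Mash. I'll screen for bcrABC, qacH, emrC and emrE using AMRFinderPlus with `--plus`, using BLAST for any targets its database lacks. I'll start at 90% identity and 80% coverage, keeping the best hit per locus because related pumps can cross-match.
- That leaves days 9 to 14 for statistics, recording versions and overruns.

The likeliest reviewer objection is repeated sampling of the same strain. I'll report frequencies by lineage and clonal complex, then repeat the comparison with one isolate per NCBI Pathogen Detection SNP cluster, keeping unclustered isolates. A logistic model in lme4, with lineage and source as fixed effects and clonal complex and BioProject as random effects, will show whether a few clones or studies drive the result. If lineages III and IV are sparse, I'll just describe them.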